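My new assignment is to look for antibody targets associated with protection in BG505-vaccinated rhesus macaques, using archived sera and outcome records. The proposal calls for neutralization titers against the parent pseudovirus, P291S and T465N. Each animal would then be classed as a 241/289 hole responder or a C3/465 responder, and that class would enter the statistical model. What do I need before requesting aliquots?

These data arise when an envelope change lowers a serum's titer, and one change can disable antibodies to several sites. C3/465 antibodies dominate neutralization in BG505-immunized macaques, but T465N also impairs some macaque V1 and gp120/gp41 interface antibodies. P291S stops certain guinea pig C3/V4 antibodies, which gives me reason to check it in macaques.

I therefore need S241N as a third separate knock-in, plus mutants at 339, 363, 392, 357–360 and 396. I will run duplicates with VRC01, examine mutants that markedly move its potency, and provisionally score titers below half the parent's as losses.

Loss at 357–360 or 396 gets me only as far as the C3 region. Adding T465N loss, with 241 and 289 largely tolerated, tentatively supports C3/465, whereas reliance on glycans 339/392 suggests C3/V4. A hole call needs S241N loss, retained activity against N339A and the 357–360 mutant, and imaging to exclude fusion-peptide antibodies.

I will request enough serum for all nine viruses and enter ambiguous animals into the model as unresolved.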